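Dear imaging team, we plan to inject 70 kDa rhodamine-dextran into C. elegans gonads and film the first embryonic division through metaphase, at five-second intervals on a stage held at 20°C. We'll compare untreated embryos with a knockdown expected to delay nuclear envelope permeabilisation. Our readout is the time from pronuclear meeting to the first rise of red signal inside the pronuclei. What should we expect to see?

Temperature differences are the usual worry in timing experiments, but your controlled stage covers that. You are also trusting an added probe to behave passively, and a supposedly neutral reference can conceal an effect if it shares it. In malaria parasites, an engineered control line can already have impaired transport, making depletion of a transport protein look inconsequential.

Dextran has such a flaw: it accumulates in the spindle region after envelope breakdown, so dividing a protein's signal by it can erase real enrichment. That error, however, requires using its later brightness as a baseline. You score first entry, and dextran has to get in before it can build up.

Expect dark pronuclei, then an influx, then a spindle region brighter than the cytoplasm. If the knockdown delays permeabilisation relative to meeting, the influx will start later. Go ahead with dextran, and compare onset times as planned.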